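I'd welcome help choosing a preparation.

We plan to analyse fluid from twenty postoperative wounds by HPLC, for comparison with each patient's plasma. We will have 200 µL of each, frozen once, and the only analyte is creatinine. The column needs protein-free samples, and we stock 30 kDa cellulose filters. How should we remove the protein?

Whenever you discard one component, ask whether your target rides along with it and will read low. Wound fluid peptides are a case in point: they come through filters poorly even in urea, probably because they bind proteins or membrane, and need a surfactant or acid added first.

That kind of loss requires attachment, which is missing here. Creatinine is tiny, very soluble and essentially unbound to protein, so it crosses the membrane with the water.

Ordinary ultrafiltration will do, with no extraction additive. Rinse the filters, spin out the rinse, and load the samples. Centrifuge at 14,000 g for 30 minutes, then measure the filtrates against your usual standards.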